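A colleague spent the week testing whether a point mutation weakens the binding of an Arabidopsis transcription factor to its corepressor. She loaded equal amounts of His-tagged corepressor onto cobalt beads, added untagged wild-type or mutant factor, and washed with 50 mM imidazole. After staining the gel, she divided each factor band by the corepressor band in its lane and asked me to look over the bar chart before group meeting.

That division needs checking. Stringent washes strip tagged protein, and a bound partner sometimes helps it stay. Wild type would then get the larger denominator, hiding part of the mutant's defect.

She should repeat the experiment with corepressor alone and with each factor on empty beads, keeping corepressor input fixed. She should convert bands to pmol using each protein's own standards, subtract the empty-bead background, and divide bound mutant by bound wild type at the same dose. Recovered corepressor belongs in a separate panel. Her original ratio is reasonable only if that recovery matches the corepressor-only lane across replicates.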